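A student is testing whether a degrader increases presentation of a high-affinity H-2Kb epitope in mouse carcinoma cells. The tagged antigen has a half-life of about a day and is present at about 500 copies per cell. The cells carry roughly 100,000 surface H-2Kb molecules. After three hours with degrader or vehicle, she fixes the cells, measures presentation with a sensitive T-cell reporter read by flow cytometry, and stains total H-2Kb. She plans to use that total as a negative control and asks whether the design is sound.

A hasty review would wrongly discard her control on the grounds that degradation can raise the presenting allotype's total. That can happen when an abundant, stable protein with a strong epitope is destroyed in cells whose class I export is limited by peptides. Whether it can happen here follows from counting molecules.

1. Surface H-2Kb reflects a balance between the arrival of loaded molecules and their loss. Extra peptides can increase the total by allowing more molecules to arrive and remain stable.

2. Each antigen molecule yields at most one copy of the epitope. Destroying her entire store therefore supplies at most 500 copies.

3. New synthesis adds little. At steady state, production equals the pool multiplied by ln 2 and divided by the half-life. Over three hours, this gives 500 × 0.693 × 3/24, or about 40 more molecules.

4. Even if every copy formed an additional surface complex, the total would rise by only 540/100,000, or about half a percent. The real contribution will be much smaller, because most peptides are destroyed before loading.

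5. That change is below ordinary staining variation. T cells can respond to very few complexes, however, so her reporter may still detect increased presentation.

Her antigen is too scarce to move total H-2Kb measurably through peptide supply, and she can use the control as planned. She should confirm antigen loss, run degrader and vehicle on expressing and parental cells, and check that total H-2Kb stays flat. She should then subtract the reporter background obtained with parental cells and compare treated with untreated responses, within the reporter's responsive range.

A stronger response with unchanged H-2Kb supports a specific increase in presentation. A clear rise in total H-2Kb would fail the control and call for investigating a drug effect or a consequence of losing the target.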